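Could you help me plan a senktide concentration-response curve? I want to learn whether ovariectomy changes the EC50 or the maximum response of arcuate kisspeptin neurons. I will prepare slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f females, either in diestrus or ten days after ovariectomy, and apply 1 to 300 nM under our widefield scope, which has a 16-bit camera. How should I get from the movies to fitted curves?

First make sure that any plateau belongs to the neurons. Your ovariectomized slices will be severalfold brighter at rest and will respond more strongly at 100 nM. Illumination chosen for diestrous tissue may clip their peaks, lowering the fitted maximum and distorting the EC50.

1. Pilot two or three mice from each group at a shared setting, going up to 300 nM. Keep that setting only if nothing clips and diestrous signals comfortably exceed noise.
2. If no setting passes, leave exposure and gain alone and equalize baseline histograms with the lamp, keeping the 90th percentile under 20,000 counts. Expect ovariectomized slices to need about a third of the setting, or much less. Confirm headroom at your top dose.
3. Note the delivered power and compare bleaching, which can distort a long dose series.
4. Subtract background and calculate (F − F0)/F0, taking F0 from quiet periods before any drug.

Then fit a Hill curve for each mouse and compare log EC50 and maximum. Because any resting calcium difference would affect normalization, report the maxima as relative fluorescence changes.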